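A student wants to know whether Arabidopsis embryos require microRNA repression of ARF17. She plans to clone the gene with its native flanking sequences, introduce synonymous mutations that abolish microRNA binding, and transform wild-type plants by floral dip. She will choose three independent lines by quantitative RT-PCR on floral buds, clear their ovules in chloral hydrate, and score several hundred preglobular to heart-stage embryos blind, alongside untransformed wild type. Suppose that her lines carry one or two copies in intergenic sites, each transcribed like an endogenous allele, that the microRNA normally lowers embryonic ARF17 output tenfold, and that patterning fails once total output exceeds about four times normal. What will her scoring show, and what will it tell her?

Her transgenic embryos differ from wild type in having extra gene copies as well as resistant ones, so it helps to separate the two numerically. Call normal output 1, with each endogenous allele supplying 0.5. One or two extra copies that remained repressed would bring the total to 1.5 or 2, and even two insertions made homozygous would give only 3. All are below the threshold of 4. A single resistant copy supplies about 5, giving a total of 6, and two give 11. Dosage alone would need more than six extra copies to cross the threshold, so it cannot explain the defects here.

Transformation also doesn't cancel against an untransformed control, since T-DNA can disrupt genes or cause rearrangements. But her insertions are intergenic, and three independent events are very unlikely to produce the same patterning defect. A matching transgene with an intact binding site would be a nice confirmation, and on your numbers it should look normal.

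The remaining concern is that each primary transformant must itself survive embryogenesis, which could favour silenced lines, and expression in buds would not guarantee expression in embryos. That may make lines hard to recover. However, you have specified that her copies are transcribed like endogenous alleles, and mispatterned embryos can still yield viable plants, so this doesn't overturn the prediction for those lines.

She should see clearly more patterning defects in all three lines than in wild type. For a selfed plant hemizygous at one locus, up to about three quarters of embryos should be affected, rising to about fifteen sixteenths with two unlinked loci, although the youngest may not yet show it. She can reasonably conclude that normal embryo patterning requires microRNA repression of ARF17, because losing that repression is what pushes output over the threshold.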